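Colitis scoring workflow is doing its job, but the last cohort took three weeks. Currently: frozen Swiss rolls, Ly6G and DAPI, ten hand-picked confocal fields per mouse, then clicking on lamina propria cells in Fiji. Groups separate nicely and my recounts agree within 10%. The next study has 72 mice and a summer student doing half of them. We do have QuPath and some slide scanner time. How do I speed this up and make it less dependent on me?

Scan the whole rolls and let QuPath count. This removes both the clicking and the field selection, which is the step most dependent on you. Add EpCAM to your stain, because distal colonocytes also express Ly6G. Your lamina propria clicking leaves them out, but a threshold across the whole mucosa could count them as neutrophils.

Scan at 20x in fluorescence with fixed exposures, trying a few slides first because uneven cryosections may need extra focus points. Outline the mucosa, excluding folds, lumen and lymphoid follicles, then remove the epithelium with an EpCAM pixel classifier. Run positive cell detection on DAPI in the remaining lamina propria, starting at 0.5 µm pixels with 1 to 2 µm cell expansion, and threshold on Ly6G. Save this as a script and report cells per mm of muscularis mucosae, since oedema inflates area. Where neutrophils are too packed to separate, Ly6G-positive area outside the epithelium works better.

Validate on 10 to 12 mice from the last cohort, spanning mild to severe disease, and confirm a few with neutrophil elastase. Healthy distal colon should count near zero. Aim to match your manual counts within about 10 to 15% in identical regions, then lock the settings. Whole-roll densities may be lower than in hand-picked fields, so check that the groups still separate.

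Give the student a one-page illustrated guide and five practice slides. Code the slides, split every group between you, and both annotate the same ten to check agreement. Include a reference section in each staining run to catch drift. If scanner time runs short, feed evenly spaced confocal fields into the same workflow, validated separately.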